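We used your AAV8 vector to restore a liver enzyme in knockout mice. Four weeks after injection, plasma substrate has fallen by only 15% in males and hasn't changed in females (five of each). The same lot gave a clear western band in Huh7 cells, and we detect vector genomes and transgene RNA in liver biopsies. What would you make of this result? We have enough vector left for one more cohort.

My best bet is that too few hepatocytes are making enough enzyme. AAV8 generally transduces male mouse liver several-fold better than female liver, so your pattern fits a marginal dose, although 15% in five mice could be noise. Detectable DNA and RNA can come from very low transduction, and the Huh7 band doesn't establish activity.

I'd hold the last cohort until you've separated these possibilities, likeliest first:

1. Delivery or expression is too low. Quantify vector genomes per diploid genome, compare protein with wild-type liver, and stain sections for the fraction and zonation of positive cells. Well under one copy per cell points to delivery, so re-titre the lot, review the injections and raise the dose. If you injected pups, growth will have diluted the episomes. Plenty of genomes with little RNA (use DNase and a no-RT control) points to the promoter, especially CMV, which is silenced in liver and should be replaced with one such as TBG.

2. The protein is poorly active. Assay activity in liver and transduced Huh7 lysates. Normal protein levels with little activity would send me to the construct sequence, tag position, localisation and cofactor supply. More vector is unlikely to fix that.

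3. The knockouts are mounting an immune response to an enzyme they've never seen. Look for an early substrate fall and rebound in stored plasma, raised ALT, antibodies and liver infiltrates. A liver-specific promoter or immunosuppression can help.

4. Liver correction isn't enough yet. If activity is near normal, compare liver and plasma substrate and follow the mice to eight or twelve weeks, since other tissues may keep supplying it.

If the enzyme is active but scarce, give fresh adults three to ten times the dose, with vehicle controls and baseline and weekly bleeds. Your treated mice will have neutralising antibodies. If vector is tight, prioritise an adequate dose in males. If the cassette is at fault, rebuild it first.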